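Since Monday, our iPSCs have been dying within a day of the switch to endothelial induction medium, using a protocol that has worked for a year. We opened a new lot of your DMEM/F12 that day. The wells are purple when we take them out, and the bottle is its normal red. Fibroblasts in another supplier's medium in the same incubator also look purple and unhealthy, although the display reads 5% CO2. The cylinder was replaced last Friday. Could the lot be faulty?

The lot is unlikely to be the cause; low CO2 in the incubator fits much better. Purple means the medium has turned alkaline, and it is happening in two suppliers' media just after a cylinder change. The display can read 5% even when the true level is far lower.

1. Move the cultures to another incubator with verified CO2, ideally on a separate supply, and give them fresh medium.
2. Check that the new cylinder is actually CO2, has pressure and is open. Confirm that the regulator is at the incubator's specified pressure and that the tubing is not leaking or kinked.
3. Measure the chamber with an independent CO2 analyser or Fyrite kit. If it is low despite a good supply, have the sensor recalibrated or replaced, and check the door seal and water pan.
4. Put cell-free dishes of the new lot in both incubators overnight and look immediately on removal, since medium turns purple in room air. Purple only in the suspect incubator confirms the diagnosis.

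Restart induction from healthy iPSCs, thawing a vial if your maintenance cultures shared that incubator. If cells still die at verified 5% CO2, compare the new lot with a different one using the same supplements. Should only the new lot fail, send us the lot number and those results so we can investigate.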